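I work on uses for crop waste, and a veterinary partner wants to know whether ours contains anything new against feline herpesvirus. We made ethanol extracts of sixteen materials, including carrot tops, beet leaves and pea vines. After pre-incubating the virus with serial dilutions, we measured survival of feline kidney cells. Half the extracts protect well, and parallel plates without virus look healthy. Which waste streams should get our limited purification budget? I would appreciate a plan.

Spend it where protection is greater than pheophorbide A can explain. Green waste is a likely source of this chlorophyll breakdown product, and a trace can produce an extract's entire effect against an enveloped virus, even without deliberate illumination. Your best performers may simply contain the most degraded chlorophyll. Useful extracts will probably contain it too, so you need to estimate its contribution.

1. Assay every extract by HPLC at 650 nm, calibrating with authentic pheophorbide A. Express the result as a fraction of dry extract mass.
2. Establish its effect using your own virus, cells and lighting. Experience differs among laboratories, and the correction will matter little if your virus is insensitive at these levels. Make three independent runs of up to twenty concentrations, closely spaced where protection climbs.
3. Fit P(c) = c^h / (EC50^h + c^h). Here P is protection from zero to one, EC50 is the half-protective concentration, and h is the slope.
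4. Multiply each extract dose by its pigment fraction to obtain c, in the same units as EC50. Measured protection minus P(c) is the excess on which your decision rests.
5. Use the lowest strongly protective dose in a dose-dependent series, confirming normal virus-free viability. If the pigment alone predicts almost complete protection, dilute and retest, because other actives would be hidden.
6. Require more than 80% protection and a significantly positive excess, allowing for error in both the reading and the prediction. Estimate noise from controls, starting at about ten percentage points. Judge essentially pigment-free samples against zero plus noise.
7. Order the qualifiers by excess, settling ties in favor of the lower effective dose.
8. Split the best between ethyl acetate and water, then fractionate. Redo the calculation at each stage, since concentrating the pigment can mimic successful purification.
9. Compare fractions showing excess with adjacent inactive ones by LC-MS, and test the enriched compounds in pure form.

Tell your partner that this sets priorities but has not been shown to deliver new antivirals. The remaining activity could reflect tannins, related pigments or compounds acting together.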